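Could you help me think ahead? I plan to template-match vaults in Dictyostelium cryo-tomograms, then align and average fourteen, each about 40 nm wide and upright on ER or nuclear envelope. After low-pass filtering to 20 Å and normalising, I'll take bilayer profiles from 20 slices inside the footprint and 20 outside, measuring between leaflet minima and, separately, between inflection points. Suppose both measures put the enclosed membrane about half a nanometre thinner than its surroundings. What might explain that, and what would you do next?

I'd first ask what this measurement assumes. Leaflet profiling works best on protein-free vesicles viewed edge-on, where the two dark bands come mainly from lipid headgroups and the geometry is known. ER and nuclear envelope supply the same bands, but they also undulate and carry abundant protein.

My first worry is that aligning on fourteen vaults registers the enclosed membrane well while smearing its surroundings. Could that create the difference? Moderate blurring pushes the outer inflection points apart, but leaves the minima about where they were or draws them together. To shift both outward by half a nanometre, I'd need something closer to a stretch of the profile. Oblique sectioning does that, but turning roughly 4 nm into 4.5 nm takes a tilt of about 27 degrees. That is possible on a narrow tubule, but unlikely just beside a vault on a sheet or envelope. The 20 Å filter doesn't forbid the measurement either, since band positions can be located more finely than the resolution.

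Next I'd consider whether neighbouring density displaces the bands, through surface proteins outside or defocus fringes from the vault wall. Either should mainly distort the nearer leaflet, with the fringes strongest at the rim. A difference extending across a footprint tens of nanometres wide, with both measures agreeing, would be hard to explain that way.

So I'd read this as probably a real, locally thinner bilayer. The vault might enclose or select a patch with shorter or more unsaturated lipids or less sterol, or exclude transmembrane proteins that thicken the surroundings. Its rim might also perturb packing. Next I'd compare inside and outside for each particle along the local membrane normal, since slices of one average aren't independent, and process vault-free patches identically. I'd then map thickness and protein density against radius. A step at the rim would support a fenced domain, although it wouldn't show whether the vault made the patch or found it.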